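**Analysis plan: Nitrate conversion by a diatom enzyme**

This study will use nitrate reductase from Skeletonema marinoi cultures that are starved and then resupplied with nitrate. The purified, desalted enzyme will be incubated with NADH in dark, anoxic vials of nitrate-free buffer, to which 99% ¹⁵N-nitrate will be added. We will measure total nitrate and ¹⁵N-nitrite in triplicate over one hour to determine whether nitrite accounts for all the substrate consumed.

The natural first calculation is labeled nitrite formed divided by total nitrate consumed, and it is correct here. It understates conversion in intact diatoms when their store is partly unlabeled, as can happen after starvation and reloading. Purified, desalted enzyme brings no stored nitrate or culture medium into the vial, and the buffer supplies none, so the substrate has the tracer's enrichment.

We will calculate that ratio directly for each vial, report its mean and standard deviation, and interpret any substantial shortfall as another product or a measurement loss.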